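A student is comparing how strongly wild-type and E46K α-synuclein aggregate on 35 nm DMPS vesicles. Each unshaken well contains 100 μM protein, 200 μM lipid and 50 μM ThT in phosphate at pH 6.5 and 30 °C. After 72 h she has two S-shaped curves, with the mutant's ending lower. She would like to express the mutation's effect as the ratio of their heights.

Start from what produces the light. Approximately,

F(t) = background + Σ bᵢmᵢ(t),

where mᵢ is the mass of fibril form i and bᵢ is its brightness with ThT.

A level trace means only that this sum is steady. A form that appears later contributes nothing yet, so today's ratio cannot predict it. E46K can pause twice, rise again beyond 300 h and exceed wild type fiftyfold. Therefore, program 600 h and record both proteins for at least 400 h, continuing while either climbs. Report every transition and compare at several shared times.

Next, a signal 80 times wild type's fits only if wild type occupies less than 1/80 of the detector range. Fix its plateau below 1%.

Different structures can also give the same sum. Take circular dichroism spectra at 0, 200, 400 and 600 h, adding electron microscopy at the last three times.

Finally, b may differ between forms, so yield requires measuring the remaining soluble protein.

These timings rest on limited evidence and do not prove completion. Check late rises with independent preparations.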